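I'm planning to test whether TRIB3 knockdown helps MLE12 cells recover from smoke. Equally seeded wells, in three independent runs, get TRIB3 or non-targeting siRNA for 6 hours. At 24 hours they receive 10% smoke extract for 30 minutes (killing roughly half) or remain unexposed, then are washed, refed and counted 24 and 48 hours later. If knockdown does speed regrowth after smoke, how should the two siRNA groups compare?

The smoke-exposed TRIB3 knockdown wells should gain cells faster than the exposed non-targeting wells, with the gap widening between 24 and 48 hours, provided neither reaches confluence.

A higher count alone could have other causes. Knockdown begins a day before exposure, so it might spare cells from the initial killing or speed growth regardless of smoke. Your design lets you separate these. Better initial survival alone would raise both counts by the same proportion, leaving the 48-hour to 24-hour ratio unchanged. A general growth effect would also appear in the unexposed wells.

For each run, calculate that ratio for all four conditions, then compare the knockdown advantage after smoke with its advantage without smoke, using the three runs as your replicates.

The expectation holds: faster regrowth should give a larger fold increase in the knockdown wells, which should move back toward their own unexposed counts sooner. If the advantage is greater after smoke than without it, the benefit is specific to recovery.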